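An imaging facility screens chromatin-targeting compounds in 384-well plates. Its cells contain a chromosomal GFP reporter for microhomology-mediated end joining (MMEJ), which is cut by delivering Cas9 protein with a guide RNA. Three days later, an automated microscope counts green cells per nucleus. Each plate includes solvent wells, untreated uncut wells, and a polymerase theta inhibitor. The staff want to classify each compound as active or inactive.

**1. Start by giving every compound to cells that receive no Cas9. Why does this matter most?**

A compound may make the integrated reporter fluoresce without the nuclease. The microscope counts those cells as repaired, so a true inhibitor can look inactive. Untreated uncut wells and the polymerase theta control cannot reveal this, since neither contains the test compound. Extra plates merely repeat the bias.

Run compound and solvent with and without Cas9, at equal dose and duration, and inspect the uncut wells first. With unchanged background, score normally. With a rise that is appreciable beside the Cas9-induced signal, record "confounded." Subtracting each compound's own background is only a rough guide, as the signals may not add.

**2. How should confounded compounds be remeasured?**

First, linearize a non-replicating MMEJ reporter plasmid in vitro. Prefer 6-base microhomologies recessed 10 bases from the break, which depend more on polymerase theta than 8-base ones flanking the cut. Other colors can report homologous recombination (HR), non-homologous end joining (NHEJ), and transfection.

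Next, pretreat parental cells for about two hours and transfect. For every treatment, transfect intact reporters in parallel to account for altered expression. Read by flow cytometry at 24 hours, and verify that the cell cycle has not shifted.

Finally, multiply the reporter-positive count by its mean intensity and divide by the same product for the transfection marker, giving F. Compare percent repair, 100 × F(cut)/F(intact), between compound and solvent.

**3. How far can the new answer be trusted?**

Check that blocking polymerase theta removes most of the MMEJ signal. DNA-PKcs inhibition should almost eliminate NHEJ while raising HR and MMEJ severalfold. Even then, plasmids lack native chromatin and replication, and exposure lasts one day instead of three, so inhibition on chromosomes is supported but unproven. Evidence for the artifact itself is limited to one drug and one reporter line. Let the facility's own uncut wells determine which compounds have it.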